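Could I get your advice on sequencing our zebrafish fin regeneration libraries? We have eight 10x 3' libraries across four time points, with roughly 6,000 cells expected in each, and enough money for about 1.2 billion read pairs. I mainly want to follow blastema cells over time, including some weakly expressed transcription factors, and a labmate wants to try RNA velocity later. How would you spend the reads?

I'd sequence all eight to about 25,000 read pairs per cell, which uses your whole budget, but do it in two rounds.

1. Pool all libraries and spend about 200 million pairs checking cell numbers, blastema fractions and quality.
2. Rebalance the remaining billion for similar depth per cell, cutting back any poor library. Reads from both rounds can be combined.
3. Use 28 bases for read 1 and 90 for read 2, with your kit's index lengths.

That should resolve blastema states, though weak transcription factors will be patchy, so sum counts by cell state within each library. If blastema cells are scarce, favour the libraries containing them.

Velocity needs no special sequencing. Keep the FASTQs and BAMs so your labmate can count spliced and unspliced reads with velocyto or STARsolo.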